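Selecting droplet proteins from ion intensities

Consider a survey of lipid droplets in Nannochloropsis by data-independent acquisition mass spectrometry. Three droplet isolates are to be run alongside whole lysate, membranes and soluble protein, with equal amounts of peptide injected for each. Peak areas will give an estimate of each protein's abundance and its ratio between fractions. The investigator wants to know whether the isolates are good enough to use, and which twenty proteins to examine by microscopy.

The usual approach judges purity by the main coat protein's enrichment and discards everything below a fixed ratio. This can reject both a usable isolate and an excellent candidate. The major droplet protein of Lobosphaera incisa is abundant in isolated droplets but essentially unenriched over controls, although its fluorescent fusion localizes to droplets in tobacco pollen tubes. An intensity-based survey of another alga should allow for that possibility.

First examine several markers. Other expected droplet proteins should be enriched, and chloroplast and cytosolic proteins depleted. If nothing separates, isolate again. If the coat protein alone is flat, retain the material and derive no threshold from its ratio.

Next estimate abundance by dividing each protein's summed intensity by its number of theoretically observable peptides. Among proteins with at least two peptides in every isolate, admit the top tenth whatever their ratios, along with the strongly enriched proteins. Admission justifies only a test, since abundant proteins can fail to localize.

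For this survey, start with abundant proteins that are enriched or coat-like, reserve a few of the twenty places for abundance alone, and image each fusion against a neutral lipid stain.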